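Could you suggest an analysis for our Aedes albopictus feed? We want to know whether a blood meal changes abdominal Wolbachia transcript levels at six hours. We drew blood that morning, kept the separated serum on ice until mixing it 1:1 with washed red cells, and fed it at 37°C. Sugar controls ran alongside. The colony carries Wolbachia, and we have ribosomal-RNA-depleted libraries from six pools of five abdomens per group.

Go ahead with the ordinary comparison of blood against sugar. That design can mislead when serum has been heat-inactivated, because treatment at 56°C disables components that may drive the response. Your serum went straight from ice into a 37°C meal, so you already have the group that approximates natural feeding, and you need no additional one.

For each pool, divide Wolbachia reads by host-mapped reads and multiply by one million. Estimate the difference between groups with a confidence interval, treating pools as replicates, and report it as the six-hour response to your blood meal.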